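Does a familiar label identify the same cells under all conditions?

In early chick retina, neurofilament-M is traditionally used to count ganglion cells, which connect eye to brain. Yet precursors of every other neuronal class express it for a while, so the count comes out too high.

In LysM-EGFP mice, fluorescence intensity normally separates two immune populations, neutrophils and monocytes. Once Listeria infection is established in the spleen, their intensities converge, and the healthy threshold misassigns cells. Each rule breaks down outside the state in which it holds.

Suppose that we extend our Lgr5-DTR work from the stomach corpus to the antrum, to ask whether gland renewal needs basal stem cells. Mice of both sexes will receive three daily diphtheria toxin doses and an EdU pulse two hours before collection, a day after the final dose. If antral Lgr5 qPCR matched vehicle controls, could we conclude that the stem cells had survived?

That inference applies a resting identity rule to regenerating tissue. Neighbouring cells might express Lgr5 temporarily, as retinal precursors do neurofilament, with injury shifting expression as infection does. We would then overestimate survival and credit renewal to cells that had died.

In the corpus, Lgr5 mRNA can hold steady on this schedule despite almost total chief cell loss, apparently through induction in surviving gland and isthmus cells. Findings are mixed across laboratories, and in the antrum this is only a suspicion. Unchanged qPCR would leave survival unresolved. The corpus remedy also needs adapting, because antral stem cells are not chief cells.

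1. Fix both regions 24 hours after the first and last doses, with vehicle controls.
2. Confirm corpus ablation by loss of cells stained for gastric intrinsic factor.
3. In the antrum, assess basal cell death and loss histologically, alongside an independently validated stem cell marker.
4. Accept Lgr5 qPCR or hybridization only if it follows those counts over time.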